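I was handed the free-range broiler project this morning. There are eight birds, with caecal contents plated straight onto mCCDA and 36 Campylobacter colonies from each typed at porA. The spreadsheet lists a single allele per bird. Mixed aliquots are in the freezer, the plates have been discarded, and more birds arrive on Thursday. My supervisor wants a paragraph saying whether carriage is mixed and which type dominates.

A quick "one dominant type, others below 8%" would mistake pickable colonies for the caecal population. That limit, 1 − 0.05^(1/36), doesn't even cover everything that grew. Picks often miss co-dominant types on the same plate, and my allele might hold only a fifth of direct reads.

So I need deep porA amplicon sequencing of the aliquots. On Thursday I'll pair frozen portions with whole-plate sweeps, confluent areas and all. I'll bead-beat the contents, dilute extracts tenfold initially, and run triplicate high-fidelity PCRs with blanks and a known mixture to check PCR bias. After calling exact variants, I'll drop chimeras, stop-codon sequences and variants with ten or fewer total reads, confirm saturation and equalise depth.

Direct reads will give abundance, and sweeps will tell me what grows. The evidence for this bias is narrow, so I'll compute (1 − p)^36 for each missed type at frequency p. A tiny value points to systematic disagreement.

Today I can write only: "One type was detected among 36 colonies per bird. Other types, including abundant ones, cannot be excluded."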